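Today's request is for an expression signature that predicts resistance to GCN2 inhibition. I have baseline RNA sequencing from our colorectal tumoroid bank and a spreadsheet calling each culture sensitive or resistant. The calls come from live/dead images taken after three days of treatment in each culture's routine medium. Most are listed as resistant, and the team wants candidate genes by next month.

A signature can only be as good as its labels. Routine tumoroid media often include Y-27632, which can eliminate core killing by a GCN2 inhibitor. If I fit the model now, it might learn which cultures received that supplement. I will trace the recipes, relabel affected negatives as undetermined, and request new measurements.

The bench team should grow compact spheres for roughly three days, wash them, and divide each culture four ways: drug or vehicle, with or without Y-27632. Ordinary rich medium will do, since gradients arise inside the spheres. They should verify that removal alone leaves viability, size and compaction comparable.

From live/dead images at 72 hours, I will calculate dead-cell signal as integrated density − (object area × mean background), separately for core and rim. I will then subtract the matching vehicle value from each drug value. An increase found only without Y-27632 means the old label reflected masking. Cleaved PARP staining should confirm core apoptosis. Evidence for this interference is narrow, labs have had mixed results, and no washout time is established, so I will not call anything sensitive without retesting it.

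Next I need TP53 genotypes and a responsive wild-type spheroid control. Killing seems to depend on functional TP53, so my signature could simply rediscover its loss.

Before accepting persistent negatives, I want evidence that the compound blocks starvation-induced ATF4. Glutamine restriction cannot settle a label, because inhibition kills starved cells in some hands and protects them in others. Any exploratory run needs starved vehicle wells, scoring in both directions, and confirmation by knockdown.

Growth gets a separate column and its own knockdown check, as inhibitors differ and GCN2 can aid proliferation without ATF4. Then I can start modelling.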